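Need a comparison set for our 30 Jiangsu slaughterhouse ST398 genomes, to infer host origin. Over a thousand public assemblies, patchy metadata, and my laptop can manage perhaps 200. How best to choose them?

I'd choose about 170, making 200 with yours, and secure Chinese animal genomes first. China has a separate animal-adapted clade that types as human by the canonical SNPs, so without them your isolates could wrongly look human-derived. Random sampling would mostly give you European livestock isolates.

1. Filter the metadata, requiring host and country and removing duplicate BioSamples. The source papers' supplements often fill gaps.

2. Keep confirmed CC398 assemblies of roughly 2.6 to 3.0 Mb with fewer than about 200 contigs.

3. Take about 50 Chinese and other Asian genomes, balancing animals, farm workers, patients and years, with only one or two per farm or outbreak. Include MSSA, which make up most of that clade.

4. Take about 50 backbone genomes covering the human and classic livestock clades, starting with Price and colleagues' 2012 collection.

5. Add about 70 nearest neighbours, two or three per isolate, regardless of host. Mash with a sketch size of 10,000 or more can screen all the candidates on a laptop, though SKA resolves close relatives better.

Build a recombination-masked SNP tree with a close outgroup, and annotate scn, chp, sak, tet(M), tet(L) and SCCmec as supporting evidence. Regional livestock isolates cluster with Chinese animal genomes, lack a complete immune evasion cluster and often carry tet(L). Keep very close neighbours with missing hosts, coded as unknown.

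Ancestral host reconstruction is sensitive to sampling, so repeat it with two or three different selections and report any origin that changes as unresolved. If it keeps changing, run the larger set on a public Galaxy server.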